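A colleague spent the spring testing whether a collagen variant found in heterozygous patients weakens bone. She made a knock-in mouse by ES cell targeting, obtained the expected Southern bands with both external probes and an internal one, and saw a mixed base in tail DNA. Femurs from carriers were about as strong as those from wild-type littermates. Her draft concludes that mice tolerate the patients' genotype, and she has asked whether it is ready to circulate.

The draft assumes one mutant and one normal copy, which these checks cannot establish. Targeting may leave both in tandem, within a duplication too large to alter the bands. Carriers would then have two normal copies, potentially softening the phenotype.

She should quantify the normal Southern band against wild-type DNA, correcting for loading with an unlinked probe. Half strength supports replacement, whereas full strength indicates a retained copy. Alternatively, she can cross to a deletion null and confirm that knock-in/null offspring lack the normal sequence. The conclusion should wait for either result.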